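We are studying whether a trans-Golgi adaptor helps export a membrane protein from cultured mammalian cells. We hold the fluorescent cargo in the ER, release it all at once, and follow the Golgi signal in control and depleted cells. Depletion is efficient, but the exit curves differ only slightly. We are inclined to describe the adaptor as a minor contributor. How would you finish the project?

Writing "minor contributor" now could mistake an emptying Golgi for one that sorts properly. After loss of AP-1 or BIG1/2, microtubule-dependent tubules can remove apparently unsorted cargo, shrinking or erasing the kinetic defect. That evidence comes mainly from HeLa cells and may not extend to your adaptor, so test it directly.

Set up control and depleted cells, each with and without 10 µM nocodazole. Begin treatment four hours before release and maintain it, checking that the stacks disperse and controls still export. Film for two hours, include all stacks in the mask, and assess arrival separately. Fit F(t) = A·exp(−t/τ) + C from the peak, or report the retained fraction if the signal stays flat. If τ(depleted)/τ(control) is consistently higher in nocodazole, a bypass is likely.

Next, inspect the carriers with microtubules intact. Extra tubules that also contain a normally separate cargo suggest a sorting failure.

Describe any defect under nocodazole as a role in microtubule-independent export, since this artificial condition cannot tell you the adaptor's share of everyday traffic.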